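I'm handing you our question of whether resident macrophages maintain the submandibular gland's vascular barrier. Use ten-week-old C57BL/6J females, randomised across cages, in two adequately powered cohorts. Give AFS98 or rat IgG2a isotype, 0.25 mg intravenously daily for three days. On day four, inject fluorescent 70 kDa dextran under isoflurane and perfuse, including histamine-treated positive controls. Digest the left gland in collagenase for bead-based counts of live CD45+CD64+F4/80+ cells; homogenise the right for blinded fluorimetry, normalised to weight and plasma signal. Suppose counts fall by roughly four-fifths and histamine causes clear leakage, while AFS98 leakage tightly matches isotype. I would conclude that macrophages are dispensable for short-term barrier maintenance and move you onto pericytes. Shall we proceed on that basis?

Suppose we moved on to pericytes and later found that macrophages did maintain this barrier. What could have hidden that? An insensitive assay is one candidate, especially as salivary capillaries are fenestrated. But 70 kDa dextran is largely retained, histamine shows that we can detect extra leakage, and the match to isotype is tight. Perfusion and plasma normalisation deal with intravascular tracer and dosing differences. Using opposite glands is also reasonable with a systemic treatment.

We might also worry that the antibody masks the cells during counting. AFS98 binds CSF1R, however, and we gate on CD64 and F4/80, so the fall in absolute counts probably reflects real loss. Three days is brief, but your claim is explicitly short-term.

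The harder question is where the surviving fifth sits. Many submandibular macrophages lie against acini and ducts, whereas those most likely to support the barrier lie along vessels and may be a small minority. Macrophage subsets can differ in how quickly they disappear under CSF1R blockade, though results in this gland are mixed, with CD206+ cells relatively spared or markedly depleted depending on the lab. We could therefore remove four-fifths of the total while leaving vascular coverage nearly intact. Intravenous antibody should reach perivascular cells well, but reaching them does not guarantee killing them by day four. Digestion erases location, our gate pools the subsets, and histamine acts on endothelium regardless, so every control would still pass.

Before switching projects, I would add one check. In a few identically treated mice, we should stain gland sections for CD31, F4/80 and CD206, and count vessel-associated macrophages per vessel length against isotype. If they are largely gone, short-term dispensability is reasonably supported and we can move to pericytes. If they persist, their role remains untested. I can't say that sparing is more likely than not, but I am fairly sure the risk is too large to close the question on total counts.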